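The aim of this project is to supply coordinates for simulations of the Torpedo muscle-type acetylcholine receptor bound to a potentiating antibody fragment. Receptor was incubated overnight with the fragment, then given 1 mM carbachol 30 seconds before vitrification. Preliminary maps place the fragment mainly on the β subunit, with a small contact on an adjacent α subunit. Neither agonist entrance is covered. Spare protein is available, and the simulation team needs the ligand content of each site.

A pocket can adopt its agonist-bound shape without containing agonist. A potentiator supplied first may induce that shape remotely and block later entry, so assigning two ligands from concentration alone could overcount by one. Support for this mechanism is limited, and we will treat it as a prediction.

1. We will identify the pocket whose loop C belongs to the contacted α subunit and designate it as possibly empty. The other should fill.
2. We will reconstruct without symmetry and omit template ligands. Both pockets will be viewed at a threshold giving strong carbachol density at the uncontacted site, after checking that their side chains are similarly resolved.
3. Lid closure and subunit tilt will be scored against agonist-bound and antagonist-bound references, independently of occupancy.
4. Spare receptor will receive carbachol before the fragment, with incubation times recorded.

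A closed pocket lacking density only in the original preparation will support kinetic exclusion, although low occupancy remains possible. Absence in both will prompt checks of competition, negative cooperativity and resolution. Doubly liganded simulations will start from a map showing both ligands.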